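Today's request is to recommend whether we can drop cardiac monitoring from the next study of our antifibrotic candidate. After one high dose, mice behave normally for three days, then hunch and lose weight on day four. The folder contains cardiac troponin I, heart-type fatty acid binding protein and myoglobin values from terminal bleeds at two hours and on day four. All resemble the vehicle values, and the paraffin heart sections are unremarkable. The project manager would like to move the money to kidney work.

Dropping the monitoring depends on having looked for heart injury when it was detectable, and I doubt we have. At two hours, damage may not have begun. By day four, leakage may have ended and the markers cleared, although the cells remain damaged. An entire rise and fall could fit within the three healthy-looking days. The sections cannot fill that gap, since mouse hearts can look normal by light microscopy even while markers are high.

I will first confirm from the pilot records when the earliest signs appear. Then comes my main request, which is new groups bled at about 24 and 48 hours, plus 6–8 hours if we can afford it. Should signs turn out to begin near 24 hours, I will bring that collection forward.

I need both main times because labs disagree on whether troponin subsides after about 36 hours or is still clearly raised at 48. The guidance also rests on limited work with one protein agent, so it needs checking for our compound. If animals are available, I will run 2, 6, 12, 24, 36, 48 and 72 hours, within humane endpoints, and keep the earliest clear rise and a later elevated time. Another bleed during illness has the lowest priority.

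Each time needs its own vehicle group, bled identically and preferably without cardiac puncture, which can itself release markers. I will look for agreement across the panel but trust troponin most, as the other two also come from skeletal muscle. Some heart tissue goes into glutaraldehyde for electron microscopy, including tissue from mice euthanized later for illness. Neither normal routine sections nor a normal day-one echocardiogram will cancel a troponin rise.

My recommendation is to keep the monitoring budget until those results arrive. Raised troponin means monitoring stays. A negative result will be reported for the sampled hours only.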